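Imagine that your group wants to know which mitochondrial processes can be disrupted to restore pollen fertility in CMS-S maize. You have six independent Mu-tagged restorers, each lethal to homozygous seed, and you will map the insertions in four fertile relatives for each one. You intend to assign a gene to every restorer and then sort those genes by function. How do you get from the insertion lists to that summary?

Your summary depends on which genes survive the filter. Insist on four carriers out of four and you can lose a real gene, because causal insertions sometimes go undetected in one relative. We don't know how often that reflects a technical miss or a second restorer. So try perfect matches first, but hold on to anything present in three. Repeat the negatives by controlled PCR. Cross true noncarriers to a CMS-S carrier, and if the kernels are normal, stop counting those plants against the candidate. Classify a gene only after independent alleles confirm it.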